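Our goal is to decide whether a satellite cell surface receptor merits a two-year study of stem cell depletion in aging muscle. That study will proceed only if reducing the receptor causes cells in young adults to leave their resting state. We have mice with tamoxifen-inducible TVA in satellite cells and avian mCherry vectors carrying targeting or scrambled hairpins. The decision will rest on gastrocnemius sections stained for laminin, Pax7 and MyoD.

A quick result from muscle injured to aid infection would confuse repair with spontaneous activation. We will therefore leave muscle intact and inject concentrated RCAS by tail vein on days three, four and five after tamoxifen. This can label enough cells despite the vector's bias toward division. Because laboratories report inconsistent success, a pilot will verify labeling.

Three weeks after dosing, labeled control cells must be over 95% Pax7+ and under 5% MyoD+. The aging study will proceed if knockdown increases both their MyoD+ fraction and the number of labeled fibers per labeled single cell.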